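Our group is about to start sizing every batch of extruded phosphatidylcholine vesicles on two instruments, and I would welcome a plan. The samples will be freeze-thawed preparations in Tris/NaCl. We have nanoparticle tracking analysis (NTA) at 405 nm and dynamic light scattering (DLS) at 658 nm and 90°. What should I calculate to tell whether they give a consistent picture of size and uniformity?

Keep the NTA results number-weighted. Converting them to intensity weighting seems fairer, but with these vesicles it scarcely improves agreement in the means and makes batches look more uniform than DLS does. Remove short tracks, then fit the distribution by iterative maximum likelihood from a flat start. Stop when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Fit DLS by cumulants. For each batch, set the unconverted mean against the DLS diameter, and the variance divided by the squared mean against the polydispersity index.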